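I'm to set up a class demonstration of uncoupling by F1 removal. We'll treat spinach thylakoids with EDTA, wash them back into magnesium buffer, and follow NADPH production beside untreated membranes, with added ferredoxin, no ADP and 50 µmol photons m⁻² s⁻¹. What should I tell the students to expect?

Leftover EDTA tying up magnesium is the usual concern, but the wash covers that. What makes me pause is using an extraction to remove just one protein, since other exposed parts often follow it and take their activity with them. In cyanobacterial thylakoids, EDTA releases the phycobilisome antennae too. Under a lamp this weak, much of the uncoupling gain then stays hidden until they are added back.

That requires an antenna perched on the membrane surface. Spinach has no phycobilisomes, and its light-harvesting complexes are embedded in the bilayer, from which EDTA won't extract them. There is no antenna to replace.

I'll tell the class to expect faster NADPH production, insofar as the gradient was holding it back. We'll match chlorophyll, subtract the dark control and compare the A340 slopes directly.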